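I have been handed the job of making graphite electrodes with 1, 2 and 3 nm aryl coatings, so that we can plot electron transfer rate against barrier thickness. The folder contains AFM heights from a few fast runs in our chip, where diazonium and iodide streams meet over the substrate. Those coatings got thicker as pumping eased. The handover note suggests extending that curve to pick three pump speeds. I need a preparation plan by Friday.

I should find the flow that grafts best, then make the series by varying duration. Extending the curve could give me a monolayer labeled 3 nm and ruin the rate plot, because sluggish flow apparently lets iodine accumulate and remove aryl radicals.

I'll begin near 0.2 seconds of residence (chip volume over summed flow), then try triple and one-third that flow for the same duration, since the peak's location is uncertain. Keeping the best, I'll coat for anywhere from under a minute to a couple of hours, verifying every height by AFM.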